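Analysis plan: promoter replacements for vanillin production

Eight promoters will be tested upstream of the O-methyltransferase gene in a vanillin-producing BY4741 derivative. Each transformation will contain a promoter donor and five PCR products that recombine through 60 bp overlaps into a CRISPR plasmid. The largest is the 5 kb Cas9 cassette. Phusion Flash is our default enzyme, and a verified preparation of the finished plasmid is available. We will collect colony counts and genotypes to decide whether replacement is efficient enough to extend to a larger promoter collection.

The primary outcome will be the number of colonies carrying the intended promoter divided by the total genotyped, with colonies picked at random. Plate counts alone would mislead, because a marker and yeast origin are enough for growth. In this background, plasmids lacking parts are the leading source of unedited colonies, ahead of PCR errors.

The polymerase will be settled before any efficiency is measured. The Cas9 cassette assembles poorly as a Phusion Flash product, so our default could make a usable workflow look inadequate. Preparing the plasmid parts with PrimeSTAR GXL improves integration by about half, even though its listed fidelity is lower.

First, each purified plasmid part will be diluted and used as template with primers about 20 nucleotides long that sit at its extreme ends. The tailed construction primers are unsuitable because they supply the overlaps themselves. Every primer pair will also be run on the verified plasmid and on a reaction without template.

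Second, a run will count only if the plasmid amplifies and the blank stays empty. Otherwise we will correct the assay and repeat it. In a valid run, a part that amplifies is accepted. If any part does not, as we expect for Cas9, all five will be remade with GXL and tested again. Should the assay be unavailable, all five will be made with GXL directly. Promoter donors will be made with Phusion Flash in either case.

Third, cells will receive 50 fmol per plasmid part and 500–1000 ng per donor by lithium acetate and PEG transformation, with a 45-minute heat shock at 42 °C.

Finally, since a pass shows only that some molecules are intact, persistently low editing will prompt junction PCR on plasmids in unedited colonies. Remaking a repeatedly missing part will be the first remedy tried, while complete plasmids will direct us to the guide, donor and locus. The decision to expand will rest on edited fractions obtained with the accepted parts.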